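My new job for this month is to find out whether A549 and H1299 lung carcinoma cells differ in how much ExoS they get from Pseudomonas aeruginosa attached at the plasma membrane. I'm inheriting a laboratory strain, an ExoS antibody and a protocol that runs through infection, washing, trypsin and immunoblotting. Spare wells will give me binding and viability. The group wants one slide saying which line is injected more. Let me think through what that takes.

The protocol never asks where the bacteria are. Trypsin leaves internalized bacteria and their ExoS untouched, so a stronger band need not mean more surface injection. Rat MTC and MTLn3 cells, given bacteria with plasmid ExoS and no native effectors, can bind about equally while differing several-fold in uptake and protected ExoS. I can't assume my lung lines do the same, so I must count inside and outside bacteria separately.

I'll seed chamber slides of both and begin at 10^7 CFU/ml for 3 hours, keeping medium, dose and timing the same as for the blot. That matching is simply a precaution. Anti-lipopolysaccharide antibody goes on first to mark outside bacteria. Then I'll fix, permeabilize and mark all bacteria with a second color. Unpermeabilized wells should contain only doubly labeled bacteria. I'll score around 150 cells per condition from several independent infections, calling second-color-only bacteria internal. ExoS changes uptake, so a different strain means fresh counts. Last, I'll set the between-line ratio of internal bacteria per cell against the band ratio.

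Is this certain to settle things? No. The staining is workable, but it hasn't been shown to beat other counting methods, and it locates bacteria without tracing their protein. If the stronger band consistently goes with more internal bacteria, even a few, the blot is ambiguous. Those bacteria may provide the extra ExoS, or Rho/ROCK activity in the host may increase entry and injection independently. I couldn't tell which, and dividing by uptake wouldn't fix it. Even similar counts would only argue against uptake, because bacteria might secrete differently inside the two lines.

My slide will show "protease-protected, cell-associated ExoS" next to the counts. If internal bacteria are essentially absent from both lines, and binding and viability agree, I'll interpret a band difference as injection. In any other case, I'll present both measurements without assigning a route.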